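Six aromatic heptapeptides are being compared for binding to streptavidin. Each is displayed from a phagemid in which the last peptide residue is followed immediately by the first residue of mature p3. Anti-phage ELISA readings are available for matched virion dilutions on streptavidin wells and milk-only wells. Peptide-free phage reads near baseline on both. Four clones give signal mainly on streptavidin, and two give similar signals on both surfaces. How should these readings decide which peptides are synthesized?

Subtract each clone's milk-only reading from its target reading, and advance the clones with a clear difference and low background.

To see why, consider what produces the color at virion concentration c. A milk-only well gives M(c) = b + N(c), where b is the reagent blank and N is the signal from phage held by the blocked surface. A target well gives T(c) = b + N(c) + S(c), where S is the contribution of streptavidin binding. Therefore S(c) = T(c) − M(c), provided that detection is unsaturated and background binding is similar in both wells.

The remaining question is whether N should count against the peptide. It can mislead when an antibody vector places roughly 25 residues of tags and spacers after a hydrophobic peptide, because the two together may stick where neither would alone. Such a clone needs retesting on about three alanines. Here the peptides join p3 directly, so no linker contributes to N, and the usual interpretation applies. Synthesize the four selective candidates and check them on their intended support.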